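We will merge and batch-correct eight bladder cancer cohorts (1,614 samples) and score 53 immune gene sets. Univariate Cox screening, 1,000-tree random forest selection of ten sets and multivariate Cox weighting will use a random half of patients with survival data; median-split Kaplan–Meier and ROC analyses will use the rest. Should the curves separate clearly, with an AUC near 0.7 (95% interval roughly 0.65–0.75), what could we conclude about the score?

Let's first count what we have to learn from. If roughly 1,000 to 1,600 patients have survival data, each half holds 500 to 800. With perhaps 40% dying during follow-up, we have roughly 200 to 320 events per half, or 20 to 30 for each of the ten final coefficients.

Could we be fitting noise? Screening 53 sets at a 5% threshold would pass two or three by chance, and the forest and Cox fit add further optimism. But all of those steps use the training half, and chance associations there will not carry over to the other patients. A noise score would give a test AUC near 0.5. Our interval implies a standard error of about 0.025, so 0.7 sits roughly eight standard errors above that. Overfitting cannot reasonably explain it.

Next we consider the merging, since both halves share the batch correction. Provided that it uses no survival information, each patient contributes only around one part in a couple of hundred to a cohort's mean, and no outcomes leak across. That is tiny beside an AUC gain of 0.2.

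We should also ask what the score tracks. Bladder cohorts differ in stage and mortality, and immune expression varies with stage and subtype. Batch correction should remove much of the average difference between cohorts, but stage could still account for a substantial share of the signal. That would affect the score's added value while leaving its prediction real.

So we could conclude that the score has genuine, moderate prognostic ability in held-out patients from these cohorts, ranking an earlier death above a survivor about 70% of the time at the chosen horizon. This is sound internal validation. Claiming added clinical value would need adjustment for stage, age and cohort, and claiming portability would need the fixed score tested in a new cohort.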